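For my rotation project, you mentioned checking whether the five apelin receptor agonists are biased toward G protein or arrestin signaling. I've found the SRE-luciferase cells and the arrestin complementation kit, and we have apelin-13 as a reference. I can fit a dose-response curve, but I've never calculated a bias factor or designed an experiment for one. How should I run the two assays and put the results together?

Run full curves for all five agonists and apelin-13 in both assays, then compare each agonist with apelin-13 within each pathway. This normalization largely cancels differences in assay amplification. First confirm that both cell lines express the apelin receptor and respond well to the reference.

For SRE, seed about 20,000 cells per well in 96-well plates, serum-starve overnight and stimulate for five hours. Check once that overnight pertussis toxin at 100 ng/mL abolishes the response, so you can attribute it to Gi. If the window is poor, measure inhibition of forskolin-stimulated cAMP instead. For arrestin, follow the kit's timing, typically 90 minutes for endpoint formats.

Use eleven fourfold dilutions from 10 µM plus vehicle, in duplicate, with apelin-13 on every plate. Feed both assays from the same fresh dilutions, made with 0.1% BSA in low-binding plastic, and repeat on at least three days.

Fit each curve and express Emax as a fraction of the apelin-13 response. Calculate log(Emax/EC50), with EC50 in molar, and subtract the apelin-13 value to get Δlog for each pathway. G protein Δlog minus arrestin Δlog gives ΔΔlog, and its antilog is the bias factor. For example, an agonist that matches apelin-13 in SRE but has a tenfold higher EC50 and half the maximum in arrestin is 20-fold G protein biased.

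Calculate ΔΔlog for each repeat and report the mean with its 95% confidence interval and both incubation times. I'd be cautious about anything under threefold. This method assumes Hill slopes near one, so use the operational model if they differ substantially. If an agonist gives no arrestin response, report it as undetectable without assigning a factor.

Apelin peptides can degrade during the longer SRE incubation, making a stable analogue look G protein biased, so confirm any hit with a 30-minute cAMP assay. A slow agonist can also look biased, because it may keep gaining apparent potency after apelin-13 has settled. For hits, run full curves alongside apelin-13 at a second time in each assay. If Δlog moves, timing is contributing to the apparent bias.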